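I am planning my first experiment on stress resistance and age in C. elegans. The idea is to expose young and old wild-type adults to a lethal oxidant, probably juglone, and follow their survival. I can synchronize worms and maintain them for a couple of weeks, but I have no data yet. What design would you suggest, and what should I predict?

Test adult days 1, 3, 5, 8 and 12, and measure decline from whichever age survives longest. Resistance can build during early adulthood, so a lone day 1 control may hide the later fall. For acute juglone, tentatively predict day 3 on top, day 12 below it and day 1 last. Leave the time axis schematic until you have piloted your dose and staging, since that order comes from one lab and others report mixed early trends.

Time your cohorts from the final molt and stagger them to share fresh 240 µM plates. Count deaths every hour in three or more biological replicates of twenty animals per age. Block internal hatching with 25 µM FUdR from adulthood, and recheck the early ages without it.

Run 2–4 mM paraquat and 37°C heat alongside, and regard a reversal confined to juglone as a feature of that assay. Repeat it before offering a cause. Faster feeding might give young adults a larger dose, but uptake is untested, and early gains can also come from real defenses.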